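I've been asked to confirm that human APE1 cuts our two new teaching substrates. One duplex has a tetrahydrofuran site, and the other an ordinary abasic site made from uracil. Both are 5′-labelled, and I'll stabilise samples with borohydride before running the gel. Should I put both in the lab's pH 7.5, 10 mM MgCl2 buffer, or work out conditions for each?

Breakage of abasic DNA during gel preparation could mimic cutting, but the borohydride covers that. What makes me pause is having two chemically different lesions and one recipe. If either needs conditions far from that recipe, it will look falsely resistant. That happens with peptide-thiazolidine adducts, which barely react here even with micromolar APE1, but are cut by 20 nM at pH 6.8 with 0.1 mM MgCl2.

So does either of mine lie outside this buffer's working range? No. Ordinary abasic sites and tetrahydrofuran are both established substrates under exactly these conditions, and neither carries an adduct.

I'll use the single lab buffer. I'll start at 0.1 nM APE1, sample over ten minutes at 30°C beside the usual enzyme-free lanes, and look for the short labelled product from each duplex.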